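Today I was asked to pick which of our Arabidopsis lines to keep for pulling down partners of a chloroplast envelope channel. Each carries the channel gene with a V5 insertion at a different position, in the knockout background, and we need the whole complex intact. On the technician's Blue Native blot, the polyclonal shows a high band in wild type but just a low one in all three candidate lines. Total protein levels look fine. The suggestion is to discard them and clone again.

I should keep the plants, probe with anti-V5 as well as the polyclonal, and test whether the channels work. Discarding them now would assume that the serum sees every assembly state equally. Yet V5 may interrupt its favorite epitope, and packing may shield the rest only in the large complex. Normal total levels tell me nothing about that. I know of no good estimate of how often this happens, so I have to check these lines themselves.

I'll begin by fractionating chloroplasts and testing protease accessibility, using a stromal protein to confirm that they stayed intact. Comparing the detergent supernatant with the pellet will tell me whether the channel gets into the gel sample.

Then one extract per line will supply twin native blots, one for each antibody. Beside the candidates I want wild type, the knockout, and a complementing line with V5 somewhere else. Each antibody needs its own dilution series and a range of exposures, as native detection may take much more antibody than usual.

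The functional work matters just as much, because anti-V5 could miss the complex too. I'll score rescue of the knockout phenotype in plants with near-normal expression. I'll also gather a minimum of 100 bilayer insertions per line, spread over at least three membranes, with knockout envelopes as background. Wild-type conductance would support assembly, provided that smaller oligomers conduct differently.

Should the answers clash, denaturing a native lane into a second SDS dimension, or mass spectrometry of the high region, ought to help. That is reasoning rather than established performance, so wild type goes alongside.

If either antibody finds a specific high band, some complex forms, though darkness won't reliably measure how much. A working line without the band stays on the shelf, since its complex could be hidden, sparse or fragile in detergent, or its small form active. I'll record faulty assembly or stability, direct or otherwise, when both antibodies see only low bands and function is altered to match.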